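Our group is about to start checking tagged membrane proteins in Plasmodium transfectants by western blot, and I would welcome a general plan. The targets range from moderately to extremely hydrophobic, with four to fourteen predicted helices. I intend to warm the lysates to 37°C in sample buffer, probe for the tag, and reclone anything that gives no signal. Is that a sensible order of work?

Put one step before the recloning, which is a room-temperature aliquot of every hydrophobic target that comes up blank. With Plasmodium lysates, a very hydrophobic protein can give nothing after 37°C and still give a band when incubated unwarmed. Good signals from your other multipass proteins do not exclude this. The support is practical experience of a single protein, with no direct comparison, but an extra lane costs far less than a new transfection.

Prepare the lysates with protease inhibitors and treat them with DNase I, since DNA makes unheated samples stringy. Thirty minutes at 37°C is workable for this digestion, before sample buffer goes in. Reserve some of each, then run your planned blot and keep 37°C for whatever it detects.

For the missing targets, mix reserved lysate 1:1 with 2X Laemmli buffer and give it 45 minutes at room temperature. Load untagged parasites alongside. Inspect the whole lane for weak signals, because membrane proteins can run about 20% small. Hold all recloning until you have read that second blot, and keep every construct that gives a specific band.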